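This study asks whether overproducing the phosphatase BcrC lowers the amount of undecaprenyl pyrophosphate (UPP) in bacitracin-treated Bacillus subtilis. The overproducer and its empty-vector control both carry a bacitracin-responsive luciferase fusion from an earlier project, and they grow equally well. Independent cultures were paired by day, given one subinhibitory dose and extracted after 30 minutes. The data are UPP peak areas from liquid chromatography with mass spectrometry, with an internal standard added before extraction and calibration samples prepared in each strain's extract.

A hasty comparison of raw peak areas would mistake differences in harvested biomass or extraction recovery for differences in UPP. Routine normalization deals with both.

We also considered a more serious error associated with strains like these. When a weaker reporter signal is taken as evidence that a sensor depends on a drug's target, enzyme overproduction can mislead, because it may halve output nonspecifically in normally growing cells. Such a claim needs a shift in half-maximal dose that is absent for drugs with other targets, preferably including a strain that accumulates the target.

That problem does not arise here. The instrument measures UPP itself, the luciferase contributes no data, and our question concerns only the size of the pool. We will therefore make the standard two-strain comparison at the chosen dose, without extra mutants or control drugs.

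1. We will confirm peak identity against authentic UPP, inspect blanks for carryover and verify that samples fall within the calibrated range.
2. We will divide each UPP area by its internal standard area and convert the ratio to an amount with the matching calibration curve.
3. We will divide that amount by harvested biomass, calculated as OD multiplied by culture volume.
4. For each day's pair, we will calculate d = ln(overproducer/control).
5. We will report exp(mean d) as the fold change. Its 95% confidence interval is exp(mean d ± t × s/√n), where s is the standard deviation of d, n is the number of pairs and t is the critical value for n − 1 degrees of freedom.

An interval entirely below one will be read at face value, as showing that overproduction lowers UPP under these conditions.

Manipulating this pathway has given mixed results in different labs, so the analyst should plot every pair and check that the direction holds from day to day.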